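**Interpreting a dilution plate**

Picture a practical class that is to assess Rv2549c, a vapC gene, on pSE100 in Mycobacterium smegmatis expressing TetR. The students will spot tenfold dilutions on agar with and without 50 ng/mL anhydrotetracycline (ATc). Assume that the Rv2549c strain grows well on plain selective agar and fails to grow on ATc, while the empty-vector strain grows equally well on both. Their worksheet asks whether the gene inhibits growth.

The plates are sufficient to answer yes. Induction becomes an unsafe guide in vapC screens when a strain keeps growing. Rv3320c, for example, is missed on ATc even though it lowers the recovery of M. smegmatis transformants at least a thousandfold in the absence of TetR. A negative call therefore has to wait for a comparison with empty vector in repressor-free cells.

In this exercise the strain stops growing, so the question of an overlooked inhibitor does not arise. The ordinary controls settle the interpretation. Growth without ATc shows that the spotted cells were viable and could maintain the construct. Growth of the vector strain on ATc shows that the inducer is tolerated at this dose. Failure requires the insert and the inducer together.

A positive in either assay is enough to classify a gene, and a transformation count would not reverse this one. The students should note the dilutions at which growth disappears and report Rv2549c as inhibitory in M. smegmatis by ATc induction.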